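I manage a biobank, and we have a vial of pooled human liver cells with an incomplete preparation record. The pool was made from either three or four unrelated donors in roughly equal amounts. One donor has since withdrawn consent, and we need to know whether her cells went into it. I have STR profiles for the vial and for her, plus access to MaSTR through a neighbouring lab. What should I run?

Run both pool sizes and read the Overall likelihood ratio, checking its definition in your version. Although labelled "sub-sub-source", it answers your question by calculating a whole-profile ratio for her in each donor position and taking the mean. Avoid the tempting Simple ("sub-source") value, which does not hold her position constant across loci. If you assume four donors and there were three, it will probably favour inclusion even if she is absent. Report any disagreement between pool sizes. The supporting evidence is slim, so first try known pools against people who are not in them.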